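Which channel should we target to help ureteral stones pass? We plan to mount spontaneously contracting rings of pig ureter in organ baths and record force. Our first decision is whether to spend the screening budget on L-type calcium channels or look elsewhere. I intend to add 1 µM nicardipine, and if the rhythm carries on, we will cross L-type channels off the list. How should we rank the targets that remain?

Don't cross anything off yet, because your shortlist could depend on the blocker you bought. In isolated mouse renal pelvis, 1 µM nicardipine largely spares the frequency and propagation of Ca²⁺ waves, yet 1 µM isradipine, another dihydropyridine, abolishes detectable waves, possibly in part by blocking T-type channels. Pig ureter need not behave that way, but you can check before committing the budget.

Assign separate rings to nicardipine, isradipine, the T-type blocker TTA-A2 and vehicle. Record a baseline for each, then go from 1 nM to 10 µM in tenfold steps, waiting ten minutes and recording for five at each. Express contraction frequency and force relative to that ring's baseline.

If both dihydropyridines suppress contractions below 1 µM, you have support for an L-type screen. Suppression by TTA-A2 earns T-type channels a place on the list, without revealing how isradipine acts. If only isradipine of the pair works, record "isradipine-sensitive, nicardipine-resistant contractions" and assign no channel. In that event, keep L-type channels among your candidates and take isradipine forward as an active compound.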